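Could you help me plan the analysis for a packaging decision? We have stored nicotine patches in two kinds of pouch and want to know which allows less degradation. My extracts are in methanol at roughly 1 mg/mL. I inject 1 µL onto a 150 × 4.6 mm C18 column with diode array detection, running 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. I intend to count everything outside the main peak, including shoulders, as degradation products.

Raise the ammonium hexafluorophosphate to 20 mM in the aqueous component before comparing any pouches. That anion is what retains your nicotine, and at 5 mM even 1 µL of methanolic extract can deform the peak differently on every run. Your volume satisfies the usual rules, yet you could end up choosing packaging on the strength of shoulders that are really nicotine. Then proceed in this order.

1. Keep 0.1% formic acid throughout and 5% acetonitrile, and equilibrate at 25 °C. Calculate k = (tR − t0)/t0 from the retention time and void time. Expect roughly 6, depending on your column.

2. Put extracts and standards into mobile phase if recovery permits, especially if you need larger injections to see minor products. At 20 mM, 1 µL of methanol should be tolerable. If you are tied to both 5 mM and methanol, drop to 0.5 µL.

3. If runs are too long, increase acetonitrile or temperature before touching the salt. Log k declines about linearly with organic fraction. You can fit k = a + b ln C for salt concentrations C of 5–40 mM, but that predicts retention only.

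4. Overlay about six injections of your most concentrated extract in its final solvent and volume. Look at shoulders, widths and tailing alongside areas. Experience with this effect is limited, and it is unclear where between 5 and 20 mM it stops.

5. Should shapes still wander, inject equal amounts of nicotine in methanol and in mobile phase. Then change volume while holding mass constant. This separates solvent effects from overload.

6. Compare each extra peak's UV spectrum with nicotine's. A match may mean that it is nicotine itself, although related compounds can look similar, so confirm it independently.

Now rerun samples from both pouches alongside fresh patches, and base your choice on nicotine remaining and on reproducible degradation peaks.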